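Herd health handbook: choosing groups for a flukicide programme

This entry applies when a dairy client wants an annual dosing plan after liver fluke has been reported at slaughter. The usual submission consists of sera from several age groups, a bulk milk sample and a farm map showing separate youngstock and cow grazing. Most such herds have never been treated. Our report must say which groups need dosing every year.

1. Establish whether cows are still acquiring fluke before recommending yearly dosing. Untreated heifer infections can apparently keep many cows positive for years, so counting positives cannot decide this.

2. Record grazing and treatments, including dry periods, to identify earlier exposures.

3. Before turnout, obtain numerical ELISA values for second-season heifers, first-lactation cows and the oldest cows, plus cow faecal tests. Modest antibodies declining with age and scarce eggs favour persistence. High antibodies in old cows, strong coproantigen and several shedders favour reinfection.

4. Follow seronegative cows through grazing, because these patterns rest on limited evidence. Retest serum at housing and faeces in winter or spring, as faecal tests turn positive later. Exclude other exposures before blaming a field.

5. Target heifers if only they acquire infection. Include cows in recurring control if they are reinfected, observing the product's restrictions for dairy animals.

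6. Track bulk milk antibodies and reassess after very wet years, when transmission may change.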